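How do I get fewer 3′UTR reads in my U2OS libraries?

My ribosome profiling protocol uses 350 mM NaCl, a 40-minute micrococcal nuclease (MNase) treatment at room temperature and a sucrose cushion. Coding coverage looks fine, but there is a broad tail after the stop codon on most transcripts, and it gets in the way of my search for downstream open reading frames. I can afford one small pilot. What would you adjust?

Lower the NaCl to 100 mM and digest more heavily. It sounds backwards if you think of salt as a wash, but 3′UTR footprints survive 350 mM and succumb to MNase sooner than coding footprints do. High salt may be protecting them by slowing the enzyme, so count it as a digestion setting. Not every lab sees this, so use your pilot to check. Split one lysate between both salts, try several MNase doses in each, and choose the condition that lowers 3′UTR reads per mRNA read while leaving monosomes intact on a gradient.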